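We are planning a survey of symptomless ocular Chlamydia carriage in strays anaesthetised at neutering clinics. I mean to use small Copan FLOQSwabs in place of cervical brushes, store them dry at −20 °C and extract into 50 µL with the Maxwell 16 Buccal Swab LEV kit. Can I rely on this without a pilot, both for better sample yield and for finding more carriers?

For host DNA, yes. From healthy, uninfected eyes under anaesthesia, expect your swab to average five to six times the yield of the stiffer brush, with little gain in some cats. That needs no pilot. Finding more carriers does not follow automatically. Flocked swabs detect chlamydia in cats with conjunctivitis, but nobody can yet promise that they catch infections a brush misses. That claim would require comparing both devices in infected cats. Go ahead with the swabs, and report carriage as detected by your method, without claiming higher sensitivity.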